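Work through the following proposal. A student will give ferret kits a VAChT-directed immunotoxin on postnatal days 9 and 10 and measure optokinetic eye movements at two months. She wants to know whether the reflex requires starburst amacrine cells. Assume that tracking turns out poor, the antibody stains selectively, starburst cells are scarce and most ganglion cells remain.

In central ferret retina, this treatment depletes horizontal cells as much as starburst cells.

1. Why would her checks miss that? Antibody staining does not establish which cells die, and starburst and ganglion cell markers leave horizontal cells unseen.

2. What should she count? She should count classes across the entire retinal depth against matched saline controls, including calbindin- and calretinin-labeled horizontal cells at the outer rim of the inner nuclear layer.

3. What should she conclude? Since counts cannot single out the responsible loss, she should report that the treatment impairs tracking.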